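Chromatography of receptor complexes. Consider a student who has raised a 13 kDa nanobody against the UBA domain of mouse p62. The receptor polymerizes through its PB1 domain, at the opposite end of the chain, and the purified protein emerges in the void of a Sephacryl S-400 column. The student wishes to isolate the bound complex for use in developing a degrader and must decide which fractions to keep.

Keep everything from the void through free nanobody, and run assembly-defective p62 K7A/D69A as a marker. A UBA binder can dismantle oligomers despite an intact PB1 domain, so reasoning from added mass may lead you to discard the complex. Add saturating nanobody and look on gels for full-length p62 at or just before the mutant's position. If it moves there, confirm disassembly by electron microscopy, and expect that the degrader may clear only densely clustered cargo. This behavior is known from one nanobody, so each new binder needs its own test.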